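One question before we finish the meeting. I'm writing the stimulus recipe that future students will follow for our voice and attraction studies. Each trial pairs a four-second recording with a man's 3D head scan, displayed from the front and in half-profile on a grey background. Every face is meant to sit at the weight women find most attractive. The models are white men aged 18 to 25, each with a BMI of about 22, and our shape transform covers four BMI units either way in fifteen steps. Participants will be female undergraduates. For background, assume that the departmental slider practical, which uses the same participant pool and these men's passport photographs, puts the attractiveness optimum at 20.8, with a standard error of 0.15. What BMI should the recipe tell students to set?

The obvious entry is 20.8, and several objections to it fall away quickly. The practical uses the same participant pool and the same men, so neither the raters nor the models' age and ethnicity are mismatched. Sampling error is small, with a 95% interval of roughly 20.5 to 21.1, about the width of one transform step. The range is also adequate, since it runs from about 18 to 26 and reaching 20.8 needs only a modest change. Voices might influence ratings, but the aim is to fix the face's own optimum before a voice is added.

The remaining difference is the image. The value 20.8 describes passport photographs, whereas the studies will show head scans from two angles. Women do not see BMI directly. They infer weight from the available cues, and a frontal photograph mainly offers width and outline, affected by camera distance, lighting and hair. A scan in half-profile adds cheek projection, jaw definition and fullness beneath the chin, while rendering changes the shading and skin appearance. The same nominal BMI could therefore look lean in one format and gaunt or full in the other. The small standard error says nothing about this, because every judgement behind it came from photographs.

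None of this proves that the optimum moves, or establishes a direction, so substituting 22 or applying a guessed correction would be no better founded. However, any offset would be built into every future study, and measuring it is cheap because the scans, transform and participants are already available. Assuming, for planning, a standard deviation of 1.5 BMI units between women, 36 raters would give a standard error of 0.25, less than half a step.

The recipe should therefore specify the optimum measured on the scans themselves. Run the slider task once with women from the pool, using the final frontal and half-profile display on grey, and write in the step nearest their mean. Confidence is high that this calibration is worth doing, while whether it will return 20.8 remains open.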